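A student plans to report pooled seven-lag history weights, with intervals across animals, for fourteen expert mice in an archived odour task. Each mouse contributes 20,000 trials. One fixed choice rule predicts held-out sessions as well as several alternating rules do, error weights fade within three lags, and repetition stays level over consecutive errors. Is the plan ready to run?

Experts' errors might seem too scarce, but 20,000 trials should supply plenty. The subtler issue is averaging over everything, which hides effects when the parts behave differently, as when a whole-cell assay misses suppression of the signalling protein Rho at just the bottom membrane.

In choice data, that requires distinct behavioural states. Disengaged runs to one side contribute so many errors that switching can appear as repetition, and a latent-state split must then be the primary analysis. Such runs betray themselves through positive weights that scarcely decay and repetition that builds over successive errors.

This archive has neither sign, and extra states predict nothing more, so splitting is unnecessary. The student should go ahead, fitting each mouse on all its trials with session bias, stimulus terms and seven lags each of wins and errors, and reading negative error weights as switching.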